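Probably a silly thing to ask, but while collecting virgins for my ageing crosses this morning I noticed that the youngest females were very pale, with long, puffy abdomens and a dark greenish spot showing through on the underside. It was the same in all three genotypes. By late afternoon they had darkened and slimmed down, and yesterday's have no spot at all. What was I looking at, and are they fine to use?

You were looking at normal, newly emerged flies, and they're fine to use. The greenish spot is the meconium, waste left in the gut from pupal development, which they pass in the first several hours. They look pale and puffy because the cuticle hasn't yet hardened and darkened, and they still carry extra fluid.

Those are the best signs of a virgin, since females that young won't mate. Once the spot has gone, rely on timing: collect within eight hours of completely clearing the vials at 25°C, or about 16 hours at 18°C. Hold them without males for three or four days before crossing and check the vial for larvae. Eggs alone are fine, as virgins lay unfertilised ones.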